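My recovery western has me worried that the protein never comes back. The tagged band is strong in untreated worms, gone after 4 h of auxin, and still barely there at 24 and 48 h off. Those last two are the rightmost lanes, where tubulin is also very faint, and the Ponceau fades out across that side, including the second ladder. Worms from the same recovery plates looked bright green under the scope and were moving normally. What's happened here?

This looks like a failed transfer on the right side, and your protein has very probably come back. The ladder faded too, which poor lysis or underloading of worms can't explain, and the green, normally moving worms support recovery. The likeliest cause is poor contact from uneven pressure or trapped air, followed by part of the membrane drying or sitting above the buffer.

1. If you still have the gel, stain it with Coomassie. Protein left mainly on the right confirms the diagnosis.
2. Rerun the same lysates with the recovery samples in the middle, beside an untreated lane. Half and quarter loadings of untreated lysate will help you estimate recovery.
3. Wet the membrane fully, using methanol first for PVDF, roll out each layer, replace flattened sponges and keep the sandwich submerged. For semi-dry transfer, check that the stack is evenly wet and the lid sits level.
4. Check that the Ponceau is even before blocking. If the same side fades again, try another cassette or apparatus.

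Don't quantify this blot, as normalising to such faint tubulin is unreliable. If an even blot still shows little protein, check that the green is in the expected tissue rather than gut autofluorescence, and look for a free GFP band. Should recovery really be slow, use less auxin and wash the worms more thoroughly.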